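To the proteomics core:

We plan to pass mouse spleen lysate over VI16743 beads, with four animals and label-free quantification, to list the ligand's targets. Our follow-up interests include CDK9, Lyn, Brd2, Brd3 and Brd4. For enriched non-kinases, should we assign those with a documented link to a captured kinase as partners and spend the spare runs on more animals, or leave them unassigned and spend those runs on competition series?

Reply from the core:

Your first option lets an interaction known from elsewhere decide how a protein reached these beads. A small molecule can fit pockets in unrelated protein families, so a protein with a perfectly real partner may also be bound in its own right. A promiscuous ligand will catch the partner either way.

Brd4 would be filed under CDK9, and your target list could come out short however many animals you added. Chemically diverse kinase-inhibitor beads, VI16743 among them, enrich BRD2, BRD3 and BRD4 together, probably through their acetyl-lysine pockets. The mouse bromodomains are well conserved, so we suspect the same in spleen, though it needs checking.

Take the second option. Include ligand-free beads to define background, and look at Brd2 and Brd3, which lack the tail that Brd4 uses to recruit CDK9. If all three are enriched, label them putative direct binders, with indirect capture not excluded, even if CDK9 is plentiful and the ligand shows no obvious acetyl-lysine mimic. Then run separate dose series of free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor. Direct binders should leave with the BET inhibitor and stay when CDK9 is displaced.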